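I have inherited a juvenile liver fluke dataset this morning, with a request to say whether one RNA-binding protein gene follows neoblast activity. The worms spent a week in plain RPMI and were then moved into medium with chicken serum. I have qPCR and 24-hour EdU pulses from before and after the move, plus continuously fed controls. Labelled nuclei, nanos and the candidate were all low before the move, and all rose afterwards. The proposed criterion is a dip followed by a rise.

I would distrust that criterion after a week of 25 mM hydroxyurea, because worms can start growing again while proliferation stays low, leaving a true neoblast transcript with no reason to rise. These worms only went without serum, and the pulses show directly that proliferation picked up. Expecting a rise is therefore fair. I will divide each readout by its age-matched fed control and compare the two time points as usual. The candidate dips and rises with nanos and EdU, so it goes forward to in situ co-localisation to establish which cells express it.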